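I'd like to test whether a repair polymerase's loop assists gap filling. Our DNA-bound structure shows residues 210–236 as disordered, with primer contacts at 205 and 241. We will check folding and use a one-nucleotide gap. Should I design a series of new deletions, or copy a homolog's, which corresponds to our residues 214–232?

Any inherited mutation may remove two functions while being credited with one. Replacing a bacterial kinase's tail tyrosines, for example, blocks their phosphorylation but probably also breaks a subunit contact. A loop deletion misleads when it takes a substrate-holding hinge, as in fish polymerase θ, where returning one boundary arginine to the loop 2 deletion rescues hairpin extension.

Your endpoints both fall inside the disordered stretch and leave the contacts at 205 and 241 in place. This is already the interior deletion you would want, so copy it. Titrate it against wild type over a thousandfold range. If it is folded but needs substantially more enzyme for equal conversion, the loop's body probably contributes.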